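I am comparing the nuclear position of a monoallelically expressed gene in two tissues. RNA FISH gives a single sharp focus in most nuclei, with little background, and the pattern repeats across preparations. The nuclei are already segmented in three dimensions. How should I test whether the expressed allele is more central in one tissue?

The usual approach takes each focus as the allele's coordinates, but RNA can form a sharp, reproducible focus far from its gene. An apparent difference in allele position could therefore reflect where the transcript accumulates.

Run sequential RNA–DNA FISH in both tissues, since passing in one does not validate the other. Detect the RNA first, without denaturation, using a biotinylated probe and tyramide amplification. Include an RNase-treated sample. Then repermeabilize, denature, and add a locus probe in a second colour.

For nuclei with both alleles visible, calculate d = √(Δx² + Δy² + Δz²) in micrometres between the centres of the focus and the closer allele. Set a proximity limit from your resolution, such as 1 µm, and confirm that a transcript known to stay at its locus meets it. Report the distribution and the proportion within that limit.

Where foci consistently pass, compare tissues using the tagged allele's DNA coordinates. Where many fail, drop the tag. Assigning each focus to the closer allele will not rescue it, because the other allele may have made the RNA.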